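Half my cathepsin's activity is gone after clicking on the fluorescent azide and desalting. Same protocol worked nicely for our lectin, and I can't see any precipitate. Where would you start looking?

I'd start with the active-site cysteine, assuming this is a cysteine cathepsin and a copper-catalyzed click. Copper binds that thiol, and copper with ascorbate generates peroxide that oxidizes it. Your lectin has no such catalytic group to lose.

Incubate an aliquot with 5 mM DTT and 2 mM EDTA in pH 5.5 assay buffer for 15 to 30 minutes, then compare activity per mg with identically treated starting material. Recovery points to bound copper or reversible oxidation. Otherwise, consider these in order:

- Oxidation may be irreversible. Use 100 µM copper with 500 µM THPTA, 1 mM aminoguanidine and degassed buffer, keep the reaction short, and quench with EDTA. You can also protect the cysteine with MMTS, then unblock it with DTT.
- The pH may be responsible, since cathepsins such as L and B decay at neutral to alkaline pH. Try clicking at pH 6 to 6.5.
- Protein may have been lost during desalting. Compare amounts on a gel, which also reveals autolysis, as the dye can distort A280.
- The dye may obstruct the cleft or interfere with a fluorescent assay. Reduce labeling or change substrate.
- An aryl azide, such as an azidocoumarin, can itself modify a very reactive thiol at millimolar concentrations, forming a sulfenamide. This is uncertain for cathepsins, but if you used such a dye at that level, try it without copper and check activity and intact mass (adds the dye's mass minus 28 Da). If confirmed, protect the cysteine or use an alkyl azide.

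To separate these, run buffer-only, no-dye and complete reactions, assaying each before and after desalting. If copper remains the problem, move to an azide-tagged enzyme and a DBCO dye, keeping the cysteine protected.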